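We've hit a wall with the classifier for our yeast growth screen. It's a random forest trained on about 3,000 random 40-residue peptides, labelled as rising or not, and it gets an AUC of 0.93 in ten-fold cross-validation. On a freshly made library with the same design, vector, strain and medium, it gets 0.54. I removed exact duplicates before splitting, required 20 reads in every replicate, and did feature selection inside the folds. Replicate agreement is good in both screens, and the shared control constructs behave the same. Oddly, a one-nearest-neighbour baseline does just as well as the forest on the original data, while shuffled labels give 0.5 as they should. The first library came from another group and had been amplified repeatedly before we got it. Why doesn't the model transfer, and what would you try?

My best bet is that near-duplicate sequences are leaking between your folds. Repeated amplification, together with sequencing errors from abundant clones, can produce families that survive exact deduplication, pass read filters in every replicate and share a label. The forest can then score well just by recognising relatives, which the fresh library lacks. The nearest-neighbour result is the giveaway, since independent random 40-mers should have no close neighbours. Shuffling destroys the shared family labels, so that control cannot detect this leak.

I would work through it in this order:

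1. Plot each peptide's identity to its closest neighbour in both libraries, using only the variable region. Unrelated sequences should mostly stay below about 30% without gaps, so a peak above 80% in the old library reveals the families.
2. Cluster by single linkage, which keeps chains of relatives together, starting at about 70% identity and checking that membership is stable across nearby cutoffs. Check the DNA too for frameshifted relatives. Count the clusters, especially the rising ones, because that is your real sample size. Tabulate their sizes as well, since one large family could supply most of your risers.
3. Repeat cross-validation with whole clusters held out, for example with StratifiedGroupKFold, keeping tuning inside the folds. Score one member per held-out family so that a large one cannot dominate the AUC. A drop towards 0.54 confirms the diagnosis.
4. Collapse each family to its most precisely measured member, the one with the smallest standard error for fitness, and retrain. Choosing the fittest would bias the labels towards rising. Start with regularised logistic regression on composition, charge, hydrophobicity and translated length, which suits a small dataset better.
5. Cross-validate within the fresh library, also grouped. If that works, the biology is learnable and the fresh library is your better training set, though you will need a new held-out test.

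If the grouped AUC stays high, the next suspect is a bias specific to the old library, such as backbone mutations or labels that track starting abundance. See whether input count alone predicts the label, then reclone about 20 unrelated risers and a few non-risers into fresh vector and retest them. Shared controls would not expose problems carried by individual clones.

If neither library predicts well after grouping, there may be too few independent hits to learn from. Model continuous fitness instead of the binary label, and put further effort into more independent clones before more elaborate models.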